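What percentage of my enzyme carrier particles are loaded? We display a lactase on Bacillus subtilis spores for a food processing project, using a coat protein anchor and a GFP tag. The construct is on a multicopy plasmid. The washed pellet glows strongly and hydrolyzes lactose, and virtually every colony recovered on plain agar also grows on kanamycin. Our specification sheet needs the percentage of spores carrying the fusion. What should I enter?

Most people would enter the resistant percentage, but that measures marker carriage. Plasmid strains can produce plenty of dark spores at over 99% retention, and a glowing pellet hides them. Instead, locate a few hundred spores in brightfield, check each for fluorescence above an untagged control, and enter the positive fraction, confirmed across independent batches. If uniform loading matters, move the construct into amyE in single copy. For exosporium fusions, integration trades brightness for labeling above roughly 90%. That experience comes from one species, so count again to see whether your coat anchor behaves similarly.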